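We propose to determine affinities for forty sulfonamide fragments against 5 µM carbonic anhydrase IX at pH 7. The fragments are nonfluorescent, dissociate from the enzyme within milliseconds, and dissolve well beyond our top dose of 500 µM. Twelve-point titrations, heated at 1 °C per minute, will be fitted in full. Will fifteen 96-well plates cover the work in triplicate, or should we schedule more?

Review. The plate count depends on binding keeping up with a temperature ramp. Where release lags behind heating, stability may stop tracking concentration, and full fits underestimate affinity. This possibly explains why picomolar sulfonamides can show a flat Tm beyond 1:1. They then need a fit anchored at stoichiometry and a confirming series at a second pH, which would double your schedule.

Your complexes, though, last milliseconds, while each degree takes a minute. They will re-equilibrate many times over, so the proposed lag cannot arise. Forty fragments at twelve points in triplicate occupy 1,440 wells. Count the ligand-free control among each twelve, schedule the fifteen plates, and fit the complete curves.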